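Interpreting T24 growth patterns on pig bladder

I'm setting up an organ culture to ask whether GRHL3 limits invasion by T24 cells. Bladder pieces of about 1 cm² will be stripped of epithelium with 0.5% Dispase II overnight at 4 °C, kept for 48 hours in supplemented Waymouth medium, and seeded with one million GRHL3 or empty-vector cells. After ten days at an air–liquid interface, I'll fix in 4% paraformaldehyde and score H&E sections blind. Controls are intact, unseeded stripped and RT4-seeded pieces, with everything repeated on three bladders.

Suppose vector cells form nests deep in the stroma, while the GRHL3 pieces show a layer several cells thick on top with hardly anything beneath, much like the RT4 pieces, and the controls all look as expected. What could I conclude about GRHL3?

You could conclude that GRHL3 expression limits stromal invasion by T24 cells in this organ culture, shifting them towards superficial growth like that of non-invasive RT4 cells, provided the pattern holds across your three bladders.

The most informative detail is the thick surface layer. An empty stroma might otherwise make you wonder whether the GRHL3 cells had simply failed to attach, died or grown too poorly to invade. For that to explain the result, the pieces would need to carry few healthy cells. Instead, a population several cells deep is sitting on the tissue after ten days, with ample opportunity to enter it. A modest difference in proliferation could alter the size of the nests, but it would be a poor explanation for plentiful cells above the stroma and almost none within it.

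The controls support this reading. The unseeded stripped pieces show that Dispase removed the pig urothelium and that it did not grow back, so the surface layer can be attributed to the cells you added. They also show that the deep nests are not leftover native epithelium. The intact pieces confirm that the tissue survives culture, and RT4 shows that the prepared surface does not let just any tumour cell sink in. Because the vector cells invade tissue prepared in the same way, the stroma is clearly permissive. Blind scoring and repetition on separate bladders make observer bias or one unusual specimen unlikely explanations.

Report invasion depth and nests per length of surface, treating the bladder as the replicate, and show the surface layer in your images. The experiment does not identify the mechanism, but it supports the statement that GRHL3 suppresses T24 invasion into bladder stroma ex vivo while allowing multilayered growth on the surface.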